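## A one-subunit deletion can break up a purified complex

To learn which half of a homodimer does what, you fuse one subunit to the dimer's binding partner, coexpress the other with a different tag, and purify through both tags. This establishes composition only at capture. Be alert whenever you delete a partner-binding element, even outside the dimer interface.

In *Myxococcus xanthus* MglA–MglB, deleting the tethered MglB subunit's C-terminal region, which contains the MglA-binding helix, causes the purified complex to partly break up. Free full-length MglB dimers form, alongside assemblies near twice the expected mass. The same deletion in the untethered subunit leaves the complex intact and active.

Yet the unstable preparation releases GDP almost as fast as the tethered wild type. Trusting the tags and that assay alone, you would call an important helix dispensable. Against the same tethered wild type, the defect shows clearly in GTP hydrolysis, GDP association and exchange of the GTP analogue GMPPNP.

One possible explanation for the near-normal release is that freed dimers supply the missing helix in trans. Alternatively, the full-length subunit remaining within complexes could supply it.

## Measure each construct's mass

Build the wild type, both single deletions and the double deletion. Compare each mutant with the tethered wild type in several assays, and include untethered controls.

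A workable early warning is to follow Ni-NTA with a 5 ml StrepTrap column, elute twice with 5 ml of 2.5 mM desthiobiotin, and run both fractions on a gel. Suspect instability if a mutant's late fraction holds more of the untethered, Strep-tagged subunit than the wild type's does.

Size exclusion with multiangle light scattering detects the breakup, and 110 μl at about 5 mg/ml on Superdex 200 is a workable load. Elution volume alone cannot identify the peaks here, because free full-length dimer and intact wild-type complex elute at the same position.

Before interpreting rates, hold each construct in assay buffer, at assay concentration and temperature, for the length of an assay. Then gel-filter it and check the peaks by light scattering or by subunit ratio on a gel.

## Which rates to trust

These effects are established for one protein pair, linker design and deleted element. Other tethered complexes may behave similarly, so check them too, including every mutant of a stable wild type.

Accept near-normal activity as evidence of dispensability only when the construct stays intact under assay conditions. Otherwise, report its rates as those of a mixture, and assign subunit roles from the constructs that hold together.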